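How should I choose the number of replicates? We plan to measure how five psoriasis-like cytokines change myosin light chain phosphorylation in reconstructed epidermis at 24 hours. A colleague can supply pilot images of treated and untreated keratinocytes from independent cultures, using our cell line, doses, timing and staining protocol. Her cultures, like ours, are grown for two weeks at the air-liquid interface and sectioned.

Best answer. Borrowing an effect from another set of cultures calls for a look at how they were built. With these cytokines, a monolayer pilot predicts a rise in phosphorylation even on soft gels, whereas stratified epidermis shows a fall. The suggested explanations, different anchorage and differentiation, both require the pilot and the target to be organised differently.

Here they aren't. Her air-lifted cultures are stratified epidermis made the same way as yours, so an ordinary pilot-based power calculation is appropriate. Measure background-subtracted mean intensity across the epidermis, and average the fields to get one value per culture. Use the treated-control difference and the variation between cultures to calculate the replicates needed for your chosen power.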